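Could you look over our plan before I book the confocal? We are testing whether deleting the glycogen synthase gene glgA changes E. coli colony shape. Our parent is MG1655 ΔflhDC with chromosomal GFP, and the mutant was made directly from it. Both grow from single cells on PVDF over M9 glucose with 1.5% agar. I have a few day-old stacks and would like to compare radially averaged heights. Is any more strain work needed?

Your strains are ready, and radial averaging is appropriate. Extra construction is needed when the parent is motile, because cells can move on a filter even over hard agar and form uneven, variable colonies. In that case I would have you start from a fliC deletion. Your parent, however, lacks flhDC, the master regulator required to express flagellar genes. Neither strain makes flagella, so deleting fliC would gain you nothing.

Grow independent cultures of both strains side by side, confirm that the founders are single and well spaced, and pour the same volume of agar in every dish. Stagger inoculation so that each colony is 24 hours old when you image it.

In each stack, trace the outer surface relative to the membrane, since GFP in an oxygen-starved core can remain dark. Find the center, make the routine check that profiles agree around it, and average by radius. Overlay the replicates, then compare height, diameter and local slope between the glgA mutant and its existing parent.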